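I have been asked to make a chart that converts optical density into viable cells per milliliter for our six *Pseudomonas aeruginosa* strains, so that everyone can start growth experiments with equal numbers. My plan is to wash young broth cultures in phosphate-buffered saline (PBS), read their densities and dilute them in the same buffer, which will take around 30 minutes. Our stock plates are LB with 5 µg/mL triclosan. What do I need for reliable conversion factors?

Dividing those plate counts by optical density would build a different error into each factor. Although this species resists triclosan, half an hour in PBS makes it form fewer colonies on LB-triclosan. I should expect to miss 25–80%, depending on strain, of the cells that would grow without the drug. Anyone following my chart would then add too many cells, and unequally. I will keep the PBS, plate on triclosan-free Vogel–Bonner minimal agar, which recovers cultures as fully as plain LB, and divide those counts per milliliter by the density readings.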